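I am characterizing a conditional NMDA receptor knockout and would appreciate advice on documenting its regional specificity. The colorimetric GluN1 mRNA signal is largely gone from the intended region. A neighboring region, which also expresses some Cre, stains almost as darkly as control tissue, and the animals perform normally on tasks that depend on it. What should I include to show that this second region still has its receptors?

Patch neurons in the second region and classify each one as having or lacking synaptic NMDA currents. Deletion happens cell by cell, and a nonlinear stain can stay dark with something like half the neurons affected. The others may be enough for normal behavior. That magnitude rests on limited evidence, so measure it in your own line.

Sample each relevant layer in several knockouts and floxed controls at the behavioral testing age. Hold cells near −77 mV without magnesium, with 15 µM glycine and GABA receptor blockers, and confirm clear spontaneous events. Slow events that survive 20 µM NBQX and vanish in 50 µM D-AP5 make a cell positive. Purely fast events that NBQX removes make it negative. Virtually every control cell should be positive.

Give the negative fraction, the number of animals and an exact binomial interval, accounting for cells that share an animal. Averaged currents would leave mosaic loss indistinguishable from uniform weakening.

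If you cannot record, say that the slight reduction is consistent with mosaic deletion in a substantial, unmeasured fraction of neurons.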